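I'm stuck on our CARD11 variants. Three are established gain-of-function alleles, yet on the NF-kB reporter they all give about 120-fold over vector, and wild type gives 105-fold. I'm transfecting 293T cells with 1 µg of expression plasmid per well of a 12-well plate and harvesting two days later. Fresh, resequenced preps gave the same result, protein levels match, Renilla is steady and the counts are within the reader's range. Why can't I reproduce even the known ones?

You are most likely expressing too much CARD11 for too long. Overexpressed wild type escapes autoinhibition and signals spontaneously, so at 1 µg for two days everything drives the pathway to its ceiling. That can happen with steady Renilla and counts well within range.

Titrate wild type and one established allele through 0, 1, 3, 10, 30, 100 and 300 ng per well, keeping reporters constant and making up total DNA with empty vector. Harvest at about 24 hours. Wild type can catch up even by then, so also try a duplicate plate at about 9 hours, moving later if signals are near baseline. Choose a dose and time where wild type is only a few fold over vector and the mutant is clearly higher, then run the panel at that dose and one either side. Dilute the plasmids serially for accurate pipetting, and repeat the western under these conditions, since matching expression at 1 µg doesn't guarantee it lower down or earlier.

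If the curves overlap even below the plateau, compare your wild type with the reference sequence and published construct. A truncation affecting the inhibitory domain or a dimerising tag could make it active, yet still match your own map.

The fallback is CARD11-deficient Jurkat cells, such as JPM50.6, reconstituted with each variant and tested with and without anti-CD3/CD28. Gain-of-function alleles should signal without stimulation, and this is also the better setting for any variants that look borderline in 293T.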